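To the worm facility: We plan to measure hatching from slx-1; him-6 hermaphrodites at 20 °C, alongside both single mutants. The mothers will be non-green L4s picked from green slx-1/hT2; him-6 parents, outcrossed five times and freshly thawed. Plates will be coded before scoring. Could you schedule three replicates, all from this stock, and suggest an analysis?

Scorer bias is the usual concern, but your coded plates cover it.

All your replicates will share one ancestry, and any effect of ancestry survives averaging and looks like an effect of genotype. That matters when the route used gives a misleading answer. For this double mutant, mothers derived from him-6/nT1 give no viable progeny, for unknown reasons, although they have lost the balancer. Your stock, however, has hT2 over the chromosome I mutation. This is the recommended route, supported by unbalanced propagation and a second allele.

We will therefore book all three replicates from your stock. Use those first-generation homozygotes each time, and divide hatched eggs by eggs laid. Compare that fraction with the product of the single-mutant viabilities, which should be about 0.84 × 0.43, or 36%. Expect roughly 15–20%, and report such a value as a synthetic reduction in viability.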